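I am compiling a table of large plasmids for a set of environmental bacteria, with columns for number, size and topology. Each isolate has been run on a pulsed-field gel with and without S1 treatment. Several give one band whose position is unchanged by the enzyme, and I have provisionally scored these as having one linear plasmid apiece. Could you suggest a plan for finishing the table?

Change those scores to "at least one, possibly linear," and note that co-migration is not excluded. S1 can release a circle from the well onto an existing band of similar size, so two plasmids can look like one.

1. Compare equal loads, treating a brighter S1 band only as a hint.
2. Sequence those isolates and pursue all unassigned contigs. Verify candidate circles by outward PCR and sequencing across the junction.
3. Most importantly, transfer both lanes together with their wells, and hybridize with a probe verified as specific for each replicon. If one probe marks the band regardless of treatment and another marks it only after S1, having marked the untreated well, the band contains two plasmids.
4. Fill in the topology column from single-cutter digests, since circles sometimes band without S1. With the site far from any putative ends, a circle gives one full-length piece and a linear plasmid gives two shorter pieces. A single probe may show just one of these.
5. Reconcile all replicons with the bands, allowing for short assemblies of linear plasmids, before entering exact counts.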